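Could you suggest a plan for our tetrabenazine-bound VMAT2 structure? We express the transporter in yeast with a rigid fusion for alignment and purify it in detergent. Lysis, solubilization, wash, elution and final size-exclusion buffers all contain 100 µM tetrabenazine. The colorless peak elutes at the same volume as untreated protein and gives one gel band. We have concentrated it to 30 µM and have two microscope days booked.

You can go straight to grids. An inhibitor can turn out to be absent when it is supplied only during extraction and the protein then passes through drug-free columns. That calls for dosing after purification. Your final buffer contains 100 µM tetrabenazine, so the purified transporter has already been sitting in excess drug, and a separate loading step is unnecessary. Your unchanged peak and single band also give no reason to hunt for a captured host complex.

1. Keep the sample on ice, and make any dilutions in the same final buffer. Spin briefly to remove aggregates.

2. Apply about 3 µL to glow-discharged holey grids, blot, and plunge into liquid ethane. Try a few blot times and two protein concentrations.

3. Screen for thin ice, well-separated particles and varied views. Collect movies from the best grid.

4. Correct motion, estimate the contrast transfer function, pick particles and clean them by 2D classification.

5. Generate initial maps, classify in 3D and refine the best class. Use the fusion for initial alignment, then refine locally around the transporter.

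6. Build the protein first. Fit tetrabenazine where the remaining density supports its shape, and check that the contacts make chemical sense.

7. Validate the geometry and confirm that the ligand density appears in both half maps. Compare with an available ligand-free structure to help assign pocket features and conformational changes.

Labs have had mixed results with ligand retention, and no dosing scheme guarantees occupancy in every construct, so let your own density be the check. Nothing you describe calls for changing the preparation.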